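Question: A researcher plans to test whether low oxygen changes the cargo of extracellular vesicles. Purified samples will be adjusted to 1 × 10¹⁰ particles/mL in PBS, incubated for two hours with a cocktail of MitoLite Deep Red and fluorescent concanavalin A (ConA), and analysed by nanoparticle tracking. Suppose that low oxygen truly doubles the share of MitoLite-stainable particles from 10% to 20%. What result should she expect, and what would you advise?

Model answer: The assay exposes each particle to two probes at once and treats each colour as an independent report. That can fail even for unrelated targets, because bound molecules are close enough to restrict access or alter fluorescence. When detection involves a threshold, weaker labelling becomes a smaller count.

This argument alone does not say which colour will suffer. It is an empirical finding, with no proven mechanism, that ConA can almost eliminate MitoLite detection when the two are incubated together. She may therefore find very few MitoLite positives, and few double positives, in either group. The real doubling could be lost in counting noise, leading her to report that oxygen has no effect.

She should stain sequentially, beginning with 1 µL of MitoLite per 10 µL of vesicles, in the dark at room temperature. After about an hour, an interval that has not been optimized, she should add 1 µL of ConA directly. An hour later she can dilute to 1 mL with PBS and record scatter and both colours.

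Even this can lose up to about a third of the MitoLite positives. For both oxygen conditions, she should therefore compare each channel's fluorescent-to-scatter ratio with that of a matched single stain before comparing the groups.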